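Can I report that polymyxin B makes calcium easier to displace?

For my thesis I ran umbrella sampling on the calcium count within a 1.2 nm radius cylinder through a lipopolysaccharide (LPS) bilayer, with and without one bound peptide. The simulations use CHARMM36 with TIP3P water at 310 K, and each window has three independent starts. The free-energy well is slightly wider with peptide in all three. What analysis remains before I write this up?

You need the ordinary sampling checks and an uncertainty on the difference.

There is a setting in which this comparison can mislead. In Martini 2, an LPS patch that loses calcium can freeze, water included, and polymyxin shifts the onset toward milder depletion. Two profiles may then describe different physical states at the same coordinate value, so each window needs screening with density maps and phosphate fluctuations.

You used CHARMM36 with TIP3P, which is an all-atom description. The coarse-grained model behind that concern plays no part in your runs, so proceed normally.

1. Convert the smoothly switched count N to a density, ξ = N/(πr²). Confirm that both systems use the same radius and switching function, so that their axes mean the same thing.

2. Drop the initial relaxation from each window. Be generous, because calcium exchanges slowly on phosphate groups.

3. Inspect adjacent histograms and add windows wherever there are gaps. Poor overlap leaves the relative heights of the segments uncertain.

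4. Reconstruct each profile with WHAM or MBAR. Repeat this on successive time blocks, and extend the runs if the shape still drifts.

5. Fit F = k(ξ − ξ₀)² + c over an equal span around each minimum. Report both ξ₀, the favored calcium density, and k, the resistance to changing it. Vary the span a little to see whether the ordering holds.

6. Fit each independent set separately and use the scatter to estimate the error on the difference in k. Treating consecutive frames as independent would make that error much too small.

If the reduction in k clearly exceeds its uncertainty, your reading is right, and the peptide makes calcium easier to displace at this loading. Keep the claim to one bound peptide, since you have not simulated an aggregate.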